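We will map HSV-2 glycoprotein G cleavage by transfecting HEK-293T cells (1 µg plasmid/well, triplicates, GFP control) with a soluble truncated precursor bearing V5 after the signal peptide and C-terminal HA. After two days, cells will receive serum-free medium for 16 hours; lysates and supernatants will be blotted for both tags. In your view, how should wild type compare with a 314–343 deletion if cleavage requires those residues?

HSV-2 glycoprotein G is made as a precursor that host proteolysis splits in the secretory pathway, giving a secreted N-terminal fragment and a heavily O-glycosylated C-terminal portion. Removing the membrane anchor allows both to reach the medium. V5 follows the signal peptide, so it stays on the N-terminal product, while HA marks the C-terminal one. Cleavage therefore separates the tags onto different bands, whereas uncut protein carries both.

Wild-type supernatant should show a small V5-positive, HA-negative band, roughly 35–45 kDa, and a separate, broader HA-positive, V5-negative band whose size depends on the truncation and glycosylation. Some uncut precursor may remain under overexpression. Lysates should be richer in immature precursor carrying both tags.

If cleavage requires residues 314–343, the deletion should lose both separate products and instead give a large species detected by both antibodies. Although it lacks about 3 kDa of polypeptide, the secreted form should run above either wild-type fragment. The GFP control should show no specific bands with either antibody.

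A 30-residue deletion could also remove the fragments by preventing expression or trapping misfolded protein in the endoplasmic reticulum. Your design already distinguishes these outcomes, because you blot both fractions for both tags. Poor expression would weaken the signal everywhere, and retention would leave it in the lysate. Full-length protein accumulating in the medium, with the slower migration of mature glycosylation, shows that it passed through the secretory pathway without being cut.

The design is suitable for the question. Expect two separately tagged products from wild type and one uncleaved, doubly tagged product from the deletion, which would show that the region is needed for processing without yet identifying the exact bond cut.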